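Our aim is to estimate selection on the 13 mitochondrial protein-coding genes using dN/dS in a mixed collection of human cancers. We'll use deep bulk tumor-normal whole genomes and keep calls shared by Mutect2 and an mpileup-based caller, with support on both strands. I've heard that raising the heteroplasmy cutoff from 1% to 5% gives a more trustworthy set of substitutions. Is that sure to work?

Yes, for recovering the expected mutation spectrum in data like yours. The price is losing real mutations below 5%.

To see why it matters, write dN/dS = (N/S) ÷ (N₀/S₀). Here N and S are the observed nonsynonymous and synonymous counts, and N₀ and S₀ are their neutral expectations under a strand-specific mutation model. Calling down to 1% admits excess T>G substitutions even with deep coverage and your filters. If these add n and s calls, the observed ratio becomes (N + n)/(S + s). Their origin has not been demonstrated, but should they be artifacts, n and s would be changes that selection never acted on, mixed into your measure of selection.

Therefore require more than 5% in the tumor, less than 1% in the normal and at least two tumor reads per strand. Exclude positions 513–525 and 3105–3109. Go lower only if the strand-specific spectrum at 1–5% matches that above 5%, with the control region plotted apart, and then confirm key calls in an independent library. Otherwise, fit the neutral model to the retained calls and report selection on mutations above 5% heteroplasmy.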